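Choosing the 100% reference for Prussian Blue degradation in buffer

When tracking Prussian Blue nanoparticle degradation by absorbance, stock diluted in water looks like the natural 100% reference. However, when roughly 40 nm cubes coated with human serum albumin move from mildly acidic water into pH 7.4 phosphate, their peak shifts from about 710 to 685 nm and falls by about a fifth within seconds. A water reference counts this whole step as destruction.

The fast change is driven by a reversible acid-base equilibrium, not decomposition. Raising the pH with NaOH lowers and blue-shifts the band without any phosphate, and acid moves it back. The midpoint is near pH 6.7. Deprotonation of water bound to surface iron(III) is a likely but unproven explanation.

Real decomposition follows as a separate, slower decline over hours. Expect particles coated at 3–7 mg/mL albumin to lose about a sixth of their remaining absorbance in a day. Uncoated, citrate-only particles fade much faster.

A reference that works for following this decline is the sample itself in the assay buffer, read immediately after mixing. Follow the absorbance at 690 nm and calculate percent remaining as 100 × A(buffer, time t) / A(buffer, time zero). Give each buffer its own reference and keep the pH steady, because drift alone changes absorbance. This percentage describes only what happens after mixing, and it isn't established that the step in phosphate reverses completely.

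The step occurs across coatings made with 0.025–7.0 mg/mL albumin. The coating itself leaves the band unchanged, as does acidifying coated particles from about pH 5.7 to 3.5. Don't assume the same step size or reversibility for uncoated particles, other sizes or coatings, other buffers, culture medium or serum, at 37 °C, or after heavy dilution. Don't apply a fixed 20% correction. A water reference is still fine where water and fresh buffer dilutions read the same.

To check your own particles, dilute the stock equally into water and assay buffer, and scan both immediately and over five minutes. Then acidify a freshly buffered aliquot to the water sample's pH, correct for volume, and treat any shortfall in recovery as possible early loss. Avoid stopping near pH 5, where albumin-coated particles aggregate and scattering raises absorbance at all wavelengths.

When measuring degradation at pH 7.4, take the reading in that same buffer immediately after mixing as 100%.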